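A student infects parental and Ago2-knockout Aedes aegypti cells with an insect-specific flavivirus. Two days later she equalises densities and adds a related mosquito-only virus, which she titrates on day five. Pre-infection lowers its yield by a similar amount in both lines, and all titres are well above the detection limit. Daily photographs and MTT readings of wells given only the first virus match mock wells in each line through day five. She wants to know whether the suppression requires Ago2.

Compare the reductions directly, and conclude that Ago2 is not required for exclusion under these conditions.

**Question 1. When would that reading be unsafe, and is it unsafe here?**

It is unsafe when the first virus injures the knockout. Without RNA interference, a normally harmless virus can become cytopathic, and dying cells produce little challenger. That loss can conceal the disappearance of real exclusion. Equal densities offer no protection because injury can develop after challenge, and challenge-only controls cannot reveal it because they never receive the first virus.

This student, however, followed both lines with the first virus alone through harvest, and their appearance and MTT signals stayed normal. Damage is not a reasonable explanation for her result.

**Question 2. How should she analyse the data?**

First, she calculates relative viability within each line as 100 × infected MTT signal / mock signal. Second, she calculates exclusion for each independent replicate as log10(challenge-only titre / pre-infected titre), using each line's own control. A value of 1 means a tenfold reduction. Third, she estimates the difference in mean exclusion between lines, with a confidence interval. Her titres are clear of the detection limit, so the assay floor is not hiding a difference. Finally, she presents exclusion beside viability and the photographs. She does not need to establish persistent cultures before interpreting this comparison.

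**Question 3. How far does her conclusion extend?**

Healthy cells lacking Ago2 still exclude the challenger, so the protein is dispensable for this virus pair on this schedule. A small contribution remains possible, within the bounds of her confidence interval. If she harvests later or changes the first virus, she should measure viability again, since health on day five does not guarantee health on day seven.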